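Dear colleague,

Why would a fiber covered in reactive groups refuse to react? Chemists grafting polymer onto dried cellulose can get almost nothing, and are tempted to blame oxygen. What helps is soaking the fiber in water for a day, probably because this reopens pores that closed during drying.

The sites are there all along. A feeble response can reflect how a material admits reagents, even when a more familiar explanation is at hand. Keep that in mind as we turn to your proposal.

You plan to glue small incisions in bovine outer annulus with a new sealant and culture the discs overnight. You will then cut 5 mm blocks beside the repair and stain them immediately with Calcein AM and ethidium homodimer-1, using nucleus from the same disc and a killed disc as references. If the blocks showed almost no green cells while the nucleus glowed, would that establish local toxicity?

Your test sample is compact, while the sample vouching for the stain is loose. Success in an open material says little about entry into a closed one. The annulus is your dried fiber, calcein your grafting reagent, and the sealant, like oxygen, the convenient culprit. You could abandon a harmless adhesive.

You could not claim toxicity, because healthy outer annulus can itself read about 3% viable, even cut small. Calcein misses its live cells, probably for lack of penetration, while ethidium labels the dead. Your tissue is already wet, so the chemists' soak won't carry over. Use 1 mg/mL Collagenase P for 1 hour at 37°C before staining, which brings healthy readings to about 90%. Neither of your references can disclose this fault, since the killed disc should lack green anyway. Please add fresh, unglued tissue from every region, and see it exceed roughly 85% before comparing sealed incisions with unsealed ones.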